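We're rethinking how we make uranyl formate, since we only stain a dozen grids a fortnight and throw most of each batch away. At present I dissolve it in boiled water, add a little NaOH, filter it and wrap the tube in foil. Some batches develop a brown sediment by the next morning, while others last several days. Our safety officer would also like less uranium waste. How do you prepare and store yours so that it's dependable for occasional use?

I'd make one batch every few months and freeze it in single-use aliquots. Your sediment most likely comes from slightly too much NaOH, or a local excess as it goes in, with light and warmth speeding things along.

1. Boil ultrapure water to drive off dissolved gas, then add 5 ml to 37.5 mg of uranyl formate for a 0.75% solution. Stir for five minutes in the dark.
2. Add 1 M NaOH in 5 µl portions while stirring, stopping when the yellow deepens slightly, typically at a few tens of microlitres. Record the volume for next time, and discard the batch if it turns cloudy or brown.
3. Stir for another five minutes and pass through a 0.22 µm filter.
4. Dispense 100 to 200 µl portions, snap-freeze in liquid nitrogen and store at −80 °C in a labelled, lightproof secondary container. They should keep for months.
5. Thaw what you need, spin at top speed in a microfuge for five minutes and pipette from the top. Use it that day.

Staining with 5 µl drops directly on the grid cuts waste further, and a dozen grids then need only about 200 µl.

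If thawed aliquots precipitate, freeze the stain without NaOH. If you don't need formate's finer grain, 2% uranyl acetate keeps for months in a dark fridge.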